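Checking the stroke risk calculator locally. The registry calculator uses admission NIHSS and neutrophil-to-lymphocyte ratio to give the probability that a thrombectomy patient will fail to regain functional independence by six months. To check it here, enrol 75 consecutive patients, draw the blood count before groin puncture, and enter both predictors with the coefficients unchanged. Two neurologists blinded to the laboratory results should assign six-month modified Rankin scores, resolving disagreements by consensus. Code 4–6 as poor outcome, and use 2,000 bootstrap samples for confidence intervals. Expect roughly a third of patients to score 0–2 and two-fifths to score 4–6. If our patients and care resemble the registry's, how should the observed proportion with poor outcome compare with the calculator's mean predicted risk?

If I imagine this check ending with the calculator looking badly wrong, despite consecutive enrolment, correctly timed blood counts and careful scoring, I need a step that none of those safeguards examines. That takes me to the point where Rankin scores become a yes-or-no outcome. The calculator predicts failure to regain functional independence. Independence conventionally means a score of 0–2, so its event is 3–6. The local plan counts only 4–6, which puts everyone scoring 3 on the opposite side. The neurologists could score every patient perfectly and the mismatch would remain.

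That would hardly matter if a score of 3 were rare, so I work out how common it is. With a third scoring 0–2 and two-fifths scoring 4–6, about 27% score 3, or 20 of the 75 patients. I would count about 30 poor outcomes where the calculator's definition gives about 50.

Could sampling noise in such a small cohort hide or rival that gap? The standard error of the observed proportion is roughly 5.7 percentage points, giving a 95% interval of about 11 points either way. The mismatch is more than twice that margin. Bootstrapping would only resample the same miscoded outcomes and make the discrepancy look convincing.

So if the patients and care resemble the registry's, I expect about 40% observed poor outcomes against a mean predicted risk near 67%, an observed-to-expected ratio of roughly 0.6. The calculator would appear to overpredict substantially even if it were perfectly calibrated. I would confirm the registry's cutoff and code 3–6 as poor outcome, without recalibrating anything on the basis of the 4–6 comparison. The observed and predicted proportions should then agree at around two-thirds, within sampling error.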